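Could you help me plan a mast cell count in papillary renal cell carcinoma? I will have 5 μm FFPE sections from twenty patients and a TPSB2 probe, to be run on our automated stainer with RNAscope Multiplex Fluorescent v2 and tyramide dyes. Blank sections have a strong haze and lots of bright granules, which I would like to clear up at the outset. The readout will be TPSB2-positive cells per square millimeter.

A rushed count could be wrong in either direction. Untreated granules can pass for TPSB2 spots and create false mast cells. Yet if you clear them at the outset with an alkaline peroxide bleach, you get worse staining and may miss real ones. That warning comes from experience that hasn't been formally tested, but moving the bleach later costs only half an hour and some rinses midway through the run.

Here is what I would do.

1. Keep your normal pretreatment, hybridize, and let the stainer finish AMP1, AMP2 and AMP3. Have it stop before the first HRP reagent. This stopping point is the most important part of the plan.
2. Give the slides a quick PBS rinse and lay them flat in a transparent dish holding 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS.
3. Leave the dish on a white lightbox for 30 minutes.
4. Rinse generously with sterile deionized water, then wash buffer.
5. Return the slides for HRP and fluorophore development. Don't leave the bleach until after this, as it can wipe out the dye.

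With your section type and chemistry, this sequence produces spots suitable for automatic counting. How much signal it sacrifices is an open question, so try it on a spare block first. Stain neighboring sections for POLR2A as the positive control and dapB as the negative, bleaching one pair and leaving another alone. If you still favor bleaching at the outset, add a pair treated that way.

Use the same exposures and detection thresholds throughout, and take each pair's dapB spots per cell away from its POLR2A value. You are looking for dimmer background, an undiminished corrected count and nearly empty dapB sections. Should the count slip, shorten the bath without moving it and repeat the comparison, since that adjustment isn't guaranteed to help. If both timings pass, take your pick. Otherwise, run your patients with the post-AMP3 duration that passes.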